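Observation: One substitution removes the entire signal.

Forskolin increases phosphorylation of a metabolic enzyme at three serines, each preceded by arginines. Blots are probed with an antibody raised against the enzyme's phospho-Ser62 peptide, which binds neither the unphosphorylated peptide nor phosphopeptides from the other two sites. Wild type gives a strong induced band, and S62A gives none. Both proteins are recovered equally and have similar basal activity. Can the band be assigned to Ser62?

A phospho-band is the summed signal from every phosphorylated site that the antibody recognizes. With a general motif antibody, several basic sites can contribute, including partial matches, and removing one usually leaves a band. Here the antibody is specific to Ser62 and does not bind the other two sites, so complete loss is the expected result. Assign the band to phospho-Ser62 and quantify it as usual, dividing by total enzyme and comparing treated with untreated samples. Combined mutants are unnecessary for this assignment.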